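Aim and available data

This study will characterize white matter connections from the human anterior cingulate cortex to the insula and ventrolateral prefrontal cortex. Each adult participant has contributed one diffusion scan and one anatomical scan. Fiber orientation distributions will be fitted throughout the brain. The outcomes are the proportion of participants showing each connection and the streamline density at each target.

Standard tracking often misses these connections because dominant anterior–posterior bundles redirect streamlines in deep frontal white matter. If initial tracking shows this pattern, we will align participants' distributions and calculate SD(v,d), the across-participant standard deviation of amplitude at voxel v and direction d. Within that crossing region only, native amplitudes will become F(v,d) / SD(v,d), favoring weak, reproducible orientations. Tracking will then be repeated unchanged. Because evidence is limited and does not cover multi-tissue deconvolution, we will report both analyses and verify that gains concentrate at the expected targets.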